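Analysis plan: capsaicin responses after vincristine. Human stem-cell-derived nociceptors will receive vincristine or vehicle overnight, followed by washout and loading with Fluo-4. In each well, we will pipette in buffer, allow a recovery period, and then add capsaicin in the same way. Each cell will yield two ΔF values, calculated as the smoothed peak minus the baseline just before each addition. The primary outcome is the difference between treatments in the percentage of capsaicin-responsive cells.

Before comparing treatments, we will fix a ceiling, C, above the noise in pooled untreated buffer recordings and below clear capsaicin responses. Cells will count as responders when capsaicin ΔF exceeds their well's cutoff, calculated from all its cells:

`cutoff = min(mean buffer ΔF + 3 × SD of buffer ΔF, C)`

The cap is needed because vincristine might make neurons respond to pipetting itself. Those real signals would raise an uncapped cutoff and hide capsaicin responders. We will separately report the percentage whose buffer ΔF exceeds C as mechanical sensitivity.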